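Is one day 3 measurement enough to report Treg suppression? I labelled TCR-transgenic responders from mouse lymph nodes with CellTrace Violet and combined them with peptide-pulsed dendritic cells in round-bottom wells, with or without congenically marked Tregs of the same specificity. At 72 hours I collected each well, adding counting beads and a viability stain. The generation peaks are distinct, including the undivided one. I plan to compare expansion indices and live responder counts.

Yes, your planned comparison is sound.

A single harvest becomes misleading when the sample is a draining node from a living animal. There, divided responders leave for the spleen and tissues, and antigen-specific Tregs appear to hold them back. The node can then look more proliferative despite suppression, so one needs several sites on successive days. Your cells spent the whole response in wells, and you collected each well. None could have emigrated.

Gate on live responders, exclude Tregs by their congenic marker and fit the generations. If Nᵢ is the number of cells in generation i, with undivided cells as generation zero, the expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ). Calculate it for each well and compare conditions with and without Tregs, alongside the bead-derived counts. Your distinct peaks make that fit reasonable.

A lower index and fewer responders, with similar viability, support suppression of proliferation. Repeat with independent cell preparations as you normally would, and report the result as suppression in culture at 72 hours.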